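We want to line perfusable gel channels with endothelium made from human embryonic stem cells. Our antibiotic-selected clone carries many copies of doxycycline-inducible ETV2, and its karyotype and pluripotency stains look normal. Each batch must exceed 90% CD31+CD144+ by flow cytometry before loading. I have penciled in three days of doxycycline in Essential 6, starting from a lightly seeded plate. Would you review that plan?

Replace Essential 6 with unsupplemented DMEM/F12. Essential 6 contains insulin, which can reduce endothelial purity during ETV2 induction. Plate heavily, at 100,000–300,000 cells/cm², and give the nearly confluent layer DMEM/F12 plus 1 µg/mL doxycycline the next day. Continue for three days, tolerating the cell loss. Then rebuild numbers for your channels on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Not every lab sees this benefit, so compare both induction media by day 3 flow before committing a batch.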